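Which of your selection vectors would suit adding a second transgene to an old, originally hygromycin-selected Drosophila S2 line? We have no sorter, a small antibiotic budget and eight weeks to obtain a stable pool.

I'd use a puromycin vector, since the drug is cheap and selects quickly without sorting. I don't supply vectors, but pCoPURO for cotransfection and Ac5-STABLE2-puro for 2A-linked expression are worth looking up at Addgene or the DGRC. Linked resistance generally gives more expressing cells.

1. Run a week-long kill curve on your line, covering 1 to 15 µg/ml, and confirm that the first transgene still expresses.
2. Transfect, using about 19:1 expression plasmid to marker if they are separate.
3. Start selection after 72 hours, alongside untransfected cells, retaining some conditioned medium.
4. Allow three to four weeks, then check both proteins and freeze.

Pause hygromycin during recovery and restore it afterwards. If puromycin selects poorly, pCoBlast with about 25 µg/ml blasticidin is also fast, though pricier.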